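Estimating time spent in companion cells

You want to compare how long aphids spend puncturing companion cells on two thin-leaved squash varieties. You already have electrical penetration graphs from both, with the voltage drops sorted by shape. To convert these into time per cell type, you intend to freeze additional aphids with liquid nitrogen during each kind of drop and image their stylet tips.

Your time estimates depend on reference specimens with stylets still embedded. Collect these with the aphid suspended under the leaf, and deliver the nitrogen to the top surface during the chosen drop. Hitting the insect tends to tear it away, stylets included, leaving that drop without a cell label. Allow at least two or three freezes per reference even with this protection, and more for dissection. Support for the technique is practical experience alone, so check retention on both varieties. Total the durations only for shapes linked to identified cells.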